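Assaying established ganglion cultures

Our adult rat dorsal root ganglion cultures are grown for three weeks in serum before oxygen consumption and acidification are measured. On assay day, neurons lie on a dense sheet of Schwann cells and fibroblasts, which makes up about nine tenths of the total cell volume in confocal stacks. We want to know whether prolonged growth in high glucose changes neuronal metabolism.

Calling these rates neuronal would credit neurons with their neighbors' metabolism. In overnight cultures, purification can be unnecessary, probably because the few neurons outweigh everything else. Here, other cells hold most of the volume, so enrich as usual.

1. Enrich neurons at dissociation, because mature cultures are difficult to separate intact.
2. Apply the same antimitotic treatment to both glucose groups to limit regrowth.
3. Stain with NeuN and DAPI after the assay, since purity can drift over three weeks.
4. Label existing measurements as mixed-culture results, because the sheet could explain a change in either rate.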